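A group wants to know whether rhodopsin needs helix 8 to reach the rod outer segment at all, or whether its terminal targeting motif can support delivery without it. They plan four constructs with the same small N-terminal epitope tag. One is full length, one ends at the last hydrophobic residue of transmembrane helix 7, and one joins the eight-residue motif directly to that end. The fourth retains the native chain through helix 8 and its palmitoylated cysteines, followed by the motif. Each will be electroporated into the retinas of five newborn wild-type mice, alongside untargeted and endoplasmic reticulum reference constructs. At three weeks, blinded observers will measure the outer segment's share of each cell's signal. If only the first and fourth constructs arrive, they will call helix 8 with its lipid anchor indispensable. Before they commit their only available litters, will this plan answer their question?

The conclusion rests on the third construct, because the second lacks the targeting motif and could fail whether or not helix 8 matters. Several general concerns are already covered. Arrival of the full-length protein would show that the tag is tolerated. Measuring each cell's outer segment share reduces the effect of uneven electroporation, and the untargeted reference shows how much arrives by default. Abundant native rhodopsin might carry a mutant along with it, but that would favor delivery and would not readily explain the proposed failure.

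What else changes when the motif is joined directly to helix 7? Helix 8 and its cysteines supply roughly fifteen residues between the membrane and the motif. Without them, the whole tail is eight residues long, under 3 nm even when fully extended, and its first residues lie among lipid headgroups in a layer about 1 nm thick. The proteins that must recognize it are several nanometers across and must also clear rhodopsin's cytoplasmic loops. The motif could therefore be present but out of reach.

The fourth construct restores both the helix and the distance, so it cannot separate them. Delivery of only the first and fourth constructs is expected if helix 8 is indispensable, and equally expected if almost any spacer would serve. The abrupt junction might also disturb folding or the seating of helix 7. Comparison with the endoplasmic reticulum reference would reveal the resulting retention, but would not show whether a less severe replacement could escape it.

The smallest useful replacement depends on what normally seats that helix. Basic residues on the cytoplasmic side help hold a transmembrane segment in position, as the positive-inside rule describes, and ending at the last hydrophobic residue removes rhodopsin's flanking lysine. A neutral linker would restore distance while leaving that charge missing. The protein might then remain in the reticulum with a perfectly accessible motif, and helix 8 would again take the blame. Whether one lysine is enough can only be learned by putting it back.

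Before using the litters, the group should add a truncation ending in that lysine and another with the lysine followed by the motif, accepting fewer pups per construct. Together with the existing short constructs, these test the residue and the motif separately and in combination. Outer segment signal clearly above the reticulum reference with both would show that some delivery is possible without helix 8 in wild-type rods, although specific targeting would require exceeding the untargeted reference.

Because reach remains a possible obstacle, I would also include one version with a neutral, length-matched linker between the lysine and the motif. The original four constructs alone cannot justify the word indispensable.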